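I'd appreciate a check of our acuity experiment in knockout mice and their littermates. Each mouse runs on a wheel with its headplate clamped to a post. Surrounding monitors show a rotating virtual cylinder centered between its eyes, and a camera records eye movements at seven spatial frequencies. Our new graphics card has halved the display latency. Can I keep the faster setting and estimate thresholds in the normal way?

Yes, keep it. Fast updates can cause trouble when a cylinder follows a moving head, because a sudden shift may look like looming, startle the mouse and trigger another shift. Your headplate is clamped, so the center never moves and that loop cannot begin. There is no recentering to slow down.

Align the center when you mount each animal, present the gratings, and measure slow-phase eye velocity relative to stimulus velocity. Fit the falling side of each response curve and compare thresholds between genotypes as usual.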